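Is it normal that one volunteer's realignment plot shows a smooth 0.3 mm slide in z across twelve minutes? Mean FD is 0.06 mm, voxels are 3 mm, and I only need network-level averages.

Yes, that is normal, and I would keep this volunteer. A smooth 0.3 mm slide is a tenth of your voxel width, and a mean FD of 0.06 mm is well below even a strict exclusion threshold of 0.2 mm.

The usual causes are the head settling into the padding and the scanner's frequency drifting as it warms, which can look like movement. You don't need to tell them apart. Realignment corrects the displacement, and routine denoising handles the slow signal change left behind. Abrupt movements matter much more for connectivity.

Process the scan exactly like the others. If you haven't settled on a pipeline, this is a reasonable one:

1. Regress out the six motion parameters and their derivatives, along with white matter and CSF signals.
2. Remove slow trends with a high-pass filter at about 0.008 to 0.01 Hz. Filter and regress in one step, so that neither reintroduces what the other removed.
3. Apply your usual rule for isolated spikes, commonly censoring volumes with FD above 0.5 mm. You will probably lose few or none.

Then extract your network averages as planned, with no extra correction for the drift.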